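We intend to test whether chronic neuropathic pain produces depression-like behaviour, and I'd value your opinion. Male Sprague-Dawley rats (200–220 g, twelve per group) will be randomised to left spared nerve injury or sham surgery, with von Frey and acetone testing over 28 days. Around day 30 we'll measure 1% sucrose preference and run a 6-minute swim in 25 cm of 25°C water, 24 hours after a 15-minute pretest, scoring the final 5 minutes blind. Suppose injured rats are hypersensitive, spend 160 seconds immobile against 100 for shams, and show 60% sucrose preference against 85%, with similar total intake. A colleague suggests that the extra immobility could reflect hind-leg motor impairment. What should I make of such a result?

Spared nerve injury cuts the tibial and common peroneal nerves, both of which carry motor fibres, so the colleague's suggestion has a real basis. The left ankle and toes will be weak. To explain the swim result, however, that weakness must turn a full minute of activity into floating. Immobility scoring records whether a rat attempts more than staying afloat, and clumsy paddling still counts as activity. With three sound limbs and largely preserved hip and knee movement, the rats remain able to struggle. Fatigue or discomfort might contribute, but is unlikely to account for the whole difference.

Sucrose preference provides a separate check because choosing between adjacent bottles demands almost nothing of the leg. Difficulty reaching the spouts should reduce drinking overall. A fall from 85% to 60%, towards indifference, with total intake preserved is not what motor impairment predicts.

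Water depth also deserves thought, since the rats may weigh roughly 350 g by day 30. At 25 cm their tails, and perhaps the toes of the largest, could reach the floor. To create the difference, injured rats would have to prop themselves up much more than similarly sized shams, which a weak, hypersensitive foot gives little reason to expect. Checking clearance and deepening the water to 35–40 cm if needed is easy, and floor contact could not affect the sucrose result.

The result would therefore support a depression-like phenotype after chronic nerve injury, comprising reduced reward preference and more passive coping. Motor impairment is at most a likely minor contributor to the swim difference and cannot reasonably explain both findings. A short open-field test before the swim pretest would help address the colleague's objection, but the interpretation stands, with sucrose preference as its firmer support.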